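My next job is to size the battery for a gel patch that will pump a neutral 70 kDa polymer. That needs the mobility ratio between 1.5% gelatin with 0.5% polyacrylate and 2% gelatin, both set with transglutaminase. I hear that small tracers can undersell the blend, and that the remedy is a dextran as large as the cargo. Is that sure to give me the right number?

It is my best bet, though no guarantee. Large dextrans lag small ones in gelatin and outpace them in the blend, so a small tracer can put the ratio about threefold low. Matching size avoids that extrapolation, but I am still measuring the tracer's own transport, and should test it for residual charge. Since laboratories disagree about the effect, I will check 3 and 70 kDa side by side in both gels, using the patch's medium. I will base the battery estimate on the ratio at 70 kDa.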